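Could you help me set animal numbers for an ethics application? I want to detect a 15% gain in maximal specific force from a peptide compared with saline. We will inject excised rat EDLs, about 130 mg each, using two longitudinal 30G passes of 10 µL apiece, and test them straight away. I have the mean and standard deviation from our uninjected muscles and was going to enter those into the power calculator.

Lower that mean first. Those passes alone cost around 30% of maximal force, far beyond what the needle's width implies, while the saline has no detectable cost. Your target difference becomes 0.15 × 0.7 × your uninjected mean. Sample size scales with (SD/difference)², so you need about twice as many muscles if the SD stays unchanged. Because 0.7 is provisional, pilot untreated, needle-only and saline groups with equal handling times. Test at 100–200 Hz, where the weakness shows, and use the saline group's mean and SD to revise the calculation.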